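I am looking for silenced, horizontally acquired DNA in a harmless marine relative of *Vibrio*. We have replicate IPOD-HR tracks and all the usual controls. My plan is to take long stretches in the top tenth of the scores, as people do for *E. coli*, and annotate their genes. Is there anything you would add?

Your organism's kinship with *Vibrio* matters. In *V. cholerae*, acquired AT-rich DNA associated with H-NS frequently forms long valleys, while the plateaus, though also silent, are GC-richer and rich in metabolic genes. Your cutoff would exclude every valley.

Run the caller on both the original and sign-reversed scores, each with its own threshold. Keep reproducible, well-mapped, weakly transcribed valleys that are visible before polymerase is subtracted, since that step can create false ones. Retain both classes, treating the valleys as leading H-NS candidates pending binding or deletion evidence.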